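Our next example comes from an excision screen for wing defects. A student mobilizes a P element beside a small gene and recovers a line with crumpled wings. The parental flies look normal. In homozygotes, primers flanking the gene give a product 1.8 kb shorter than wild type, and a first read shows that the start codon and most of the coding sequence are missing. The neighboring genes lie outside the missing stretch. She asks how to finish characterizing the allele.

When would she need to sequence several kilobases around the site? That matters when an excision looks precise, because a very small indel can sit a kilobase or two beyond an intact insertion site. Her line, however, has lost most of the coding sequence, so she already has a lesion that can explain the phenotype. She should proceed in the ordinary way. She sequences across the junction, aligns it with the parental sequence to define both breakpoints, and introduces a wild-type transgene. If that restores the wings, she reports a deletion allele.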